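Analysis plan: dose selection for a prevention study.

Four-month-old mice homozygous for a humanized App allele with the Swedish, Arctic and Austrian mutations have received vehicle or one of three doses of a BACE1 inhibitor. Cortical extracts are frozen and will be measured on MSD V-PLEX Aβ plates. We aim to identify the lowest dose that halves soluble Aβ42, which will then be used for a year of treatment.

Dose selection requires that suppressed Aβ42 remain quantifiable. Our default will be the 4G8 kit, reportedly more sensitive in such tissue even though Arctic alters its epitope. Choosing 6E10 for its intact epitope could lose the lowest readings.

Because supporting evidence is thin, we will first dilute identical vehicle and high-dose pools on both kits, retaining whichever quantifies Aβ42 at the greatest dilution with acceptable linearity and spike recovery. We will select the lowest dose giving a treated-to-vehicle ratio of 0.5 or less. Constant under-reading should cancel in that ratio, whereas absolute concentrations would require Arctic standards.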